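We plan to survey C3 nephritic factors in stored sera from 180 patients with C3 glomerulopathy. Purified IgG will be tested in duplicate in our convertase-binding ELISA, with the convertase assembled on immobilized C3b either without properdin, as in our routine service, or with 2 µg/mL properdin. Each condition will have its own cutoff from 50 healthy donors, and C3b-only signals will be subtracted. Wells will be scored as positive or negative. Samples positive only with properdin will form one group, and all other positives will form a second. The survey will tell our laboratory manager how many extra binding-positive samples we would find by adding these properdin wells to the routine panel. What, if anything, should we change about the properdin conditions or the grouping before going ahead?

The quantity wanted is the number of samples that the routine wells miss and the properdin wells detect, so each concern matters only if it alters that count.

Properdin slows convertase decay, leaving more target for IgG, but it could also obstruct an epitope or raise the healthy-donor background. Some samples may therefore lose positivity when it is added, and the second group would mix these with samples positive in both conditions. That would matter if properdin wells were replacing the routine wells, or if the groups were meant to define mechanisms. Here the routine wells remain, and every sample in the second group is already detected. The grouping fits the question.

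Likewise, 2 µg/mL might not be optimal, and a higher concentration could either reveal or mask binding. A titration is nevertheless unnecessary for estimating the yield of these particular wells, provided that this is the concentration the service would adopt. Separate cutoffs already accommodate a general shift in background. Binding does not establish convertase stabilization, but the stated endpoint is binding.

Two issues survive. Properdin can bind immobilized C3b without factor B, so IgG against properdin itself could produce a signal that subtraction of plain C3b would leave intact. Such samples would fall directly into the extra-positive group, although they might be few.

A second test also gives each negative sample another chance to cross a threshold. For illustration, a 97.5th-percentile cutoff applied to 100 truly negative samples could yield up to about 100 × 0.025 = 2.5 extra positives on average. Duplicates within one run do not exclude this or variation between runs.

The survey should go ahead with the concentration and grouping unchanged, and with two precautions. The blank for the properdin condition should contain C3b plus properdin, without factor B, for donors and patients alike. Properdin-only positives should also be repeated in both conditions on another day, and the confirmed count reported out of 180. A minority of samples is likely to be added. Confidence is high that this design answers the manager's question, but the size of the gain cannot be predicted.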